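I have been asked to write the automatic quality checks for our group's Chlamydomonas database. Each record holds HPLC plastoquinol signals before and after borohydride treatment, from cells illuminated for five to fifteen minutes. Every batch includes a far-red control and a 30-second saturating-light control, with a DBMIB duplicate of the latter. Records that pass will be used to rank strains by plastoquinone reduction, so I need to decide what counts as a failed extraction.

The easy rule would reject any sample more reduced than its saturating control. That would remove valid records and bias the ranking against the most reduced strains. Thirty seconds reaches only the readily accessible plastoquinone, something like half the total, and a matching DBMIB duplicate confirms no more than that. After five minutes in moderate light, about two-thirds can be reduced.

My main field will be F, the untreated signal divided by the borohydride-treated signal. This has a true physical limit, so I can flag F above one beyond measurement error. I can also flag disagreement between a control and its inhibitor duplicate.

A secondary field will hold 100 × (F − F_ox)/(F_red − F_ox), using far-red and saturating references for that strain and growth condition. I will call it an index, propagate its uncertainty and allow values above 100%. Rankings will use F at matching light conditions and durations.

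Exchange with storage pools probably explains overshoot, but the evidence is indirect. Those records will pass with a suggestion to measure a time course and total plastoquinone per cell.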